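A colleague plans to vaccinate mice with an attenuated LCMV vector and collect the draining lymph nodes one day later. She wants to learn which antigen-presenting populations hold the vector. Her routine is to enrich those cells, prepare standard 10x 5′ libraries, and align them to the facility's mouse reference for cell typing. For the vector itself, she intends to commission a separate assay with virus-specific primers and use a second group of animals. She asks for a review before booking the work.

The plan treats the routine libraries as having nothing to say about the vector, when they may already answer the question. A missing poly(A) tail does not make arenavirus vector RNA invisible to oligo-dT kits. In HLA-DR-enriched human blood cultures, GEM-X 5′ sequencing detects it in around a third of monocytes a day after exposure at a multiplicity of 1. That figure cannot be assumed for lymph nodes from vaccinated mice, but it is good reason to check the standard libraries before committing more animals.

The most important change is to the reference. She should add the vector's four viral genes and its transgene, because the facility's mouse reference would leave even abundant viral reads uncounted.

She should include mock-vaccinated mice and reserve part of each cell suspension for flow cytometry against a viral protein. The enrichment is worth keeping if rare dendritic subsets matter, although their numbers may still be small. Libraries should be prepared with the supplied primer, sequenced to at least 30,000 reads per cell, and all aligned to the extended reference.

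She can then call cells positive on detection of any vector gene and divide positive by total cells for each mouse and population. The mocks must be negative. Since they cannot reveal RNA released during tissue dissociation in vaccinated animals, she should also inspect those animals' empty droplets and remaining lymphocytes. A higher threshold is the first thing to try against appreciable background.

Next she should compare sequencing with flow, population by population. Far more positives by sequencing would be another reason to try raising the threshold. Far fewer would justify deeper sequencing and then custom primers, which might detect more. Her report should describe cells containing vector RNA, since phagocytes can hold engulfed particles without being productively infected.

I recommend running the first group with these changes and deferring the custom assay and the second group until that comparison is available.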